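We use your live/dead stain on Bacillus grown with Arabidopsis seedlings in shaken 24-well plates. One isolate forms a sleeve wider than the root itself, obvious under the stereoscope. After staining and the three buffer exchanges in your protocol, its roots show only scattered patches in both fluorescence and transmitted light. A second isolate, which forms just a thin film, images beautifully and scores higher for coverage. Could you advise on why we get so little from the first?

The sleeve is most likely coming off during the buffer exchanges. Its absence in transmitted light points to lost material rather than poor staining, and thick biofilms shear off more easily than thin films.

1. Confirm this by photographing one root before staining and after each exchange, checking the removed liquid for flakes.
2. Next time, add concentrated stain gently to the well, incubate for 15 to 30 minutes in the dark without shaking, and image there without washing.
3. If background is high, slowly replace half the liquid at the wall, keeping the root submerged.
4. If the sleeve still detaches, measure its width in unstained wells.

Treat both isolates identically, and don't rank them on the current scores, which mainly reflect resistance to washing.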